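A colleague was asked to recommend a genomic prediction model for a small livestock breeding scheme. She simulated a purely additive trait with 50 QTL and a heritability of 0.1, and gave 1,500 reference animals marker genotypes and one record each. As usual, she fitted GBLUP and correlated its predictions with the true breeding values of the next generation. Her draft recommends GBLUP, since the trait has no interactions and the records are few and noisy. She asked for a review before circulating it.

Defaulting to GBLUP for additive traits overlooks QTL number. GBLUP gives every marker the same prior variance, whereas a random forest can concentrate on the few loci carrying much of the genetic variance. With about 50 QTL, a tuned forest can win modestly, and her small reference population and low heritability favour that outcome. The evidence is narrow, so she should tune on one replicate and compare both models on 20 others, repeating with 100 and 5,000 QTL. Expect forest accuracy to fall as QTL are added while GBLUP's barely changes.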